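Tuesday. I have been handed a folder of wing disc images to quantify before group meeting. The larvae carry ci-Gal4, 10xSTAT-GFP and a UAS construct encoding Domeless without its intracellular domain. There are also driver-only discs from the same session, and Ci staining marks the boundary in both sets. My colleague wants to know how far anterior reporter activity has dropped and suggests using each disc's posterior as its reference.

Can I trust the posterior here? I would not with RNAi against dome or stat92E. Those knockdowns lift the pathway's restraint on upd, and the extra ligand escapes and raises signalling next door. These flies, though, express the truncated receptor, which still binds Upd and traps it. It blocks signalling without that effect on neighbours. It is also expressed anteriorly, so the shrinkage that follows posterior inhibition is not a concern. The suggested reference is reasonable, and I will use it.

I will outline the anterior and posterior hinge using Ci and the tissue folds, keeping the GFP channel hidden while I draw. Then I will subtract background and take anterior mean GFP over posterior mean GFP for each disc. The two sides need not be equally bright to begin with, so I will calculate the same ratio for the driver-only set.

The fractional drop is 1 − (experimental ratio / mean driver-only ratio). I will plot one point per disc, with the mean and its confidence interval. Some remaining anterior signal would be unsurprising, as this construct can give a partial block.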